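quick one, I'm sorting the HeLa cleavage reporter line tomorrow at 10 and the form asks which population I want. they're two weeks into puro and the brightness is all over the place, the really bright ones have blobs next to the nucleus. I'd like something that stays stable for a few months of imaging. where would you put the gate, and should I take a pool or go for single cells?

I'd take a pool from the low to middle part of the positive population. The blobs are probably aggregated reporter or reporter accumulating in the Golgi or lysosomes, and very bright cells are also more likely to be outgrown. On the form, put "live single cells, 20th to 50th percentile of reporter positives, bulk collection".

For tomorrow:

1. Bring about 5 million cells per mL in 1 to 2 mL of PBS with 2% FBS and 1 mM EDTA, strained and on ice. Take parental HeLa to set the negative boundary, plus a viability dye that doesn't overlap your reporter.
2. Ask for a 100 µm nozzle and keep the gate clear of the negatives. Gate on a colour whose brightness doesn't depend on cleavage, if there is one. For two colours, stay on the main diagonal to avoid cells that have lost one.
3. Collect 100,000 to 200,000 cells into medium with 20% FBS and pen/strep. Take the 50th to 75th percentile into a second tube, in case the first pool is too dim on your microscope.
4. Plate each pool in a 6-well plate and restart puro after a day or two. Keep some unsorted cells as a backup.
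5. Once they recover, choose the dimmest pool that images well, has no blobs and responds to your positive control. Freeze about ten early vials.

A pool is ready in a week or two and averages out integration effects. It can drift even on puro, so thaw a fresh vial every four to six weeks.

Clones are better if you need very uniform brightness, or if the line came from plasmid transfection, where silencing is more common. In that case, also sort two 96-well plates from the same gate into 50% filtered conditioned medium. Allow four to six weeks and validate at least three clones, since HeLa clones can behave quite differently.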